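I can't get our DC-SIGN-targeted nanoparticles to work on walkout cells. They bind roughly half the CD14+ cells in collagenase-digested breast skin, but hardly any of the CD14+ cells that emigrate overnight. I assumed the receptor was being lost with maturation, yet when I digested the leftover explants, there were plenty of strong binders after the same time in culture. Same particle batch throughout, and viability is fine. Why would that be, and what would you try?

Your binders are probably macrophages that never walk out. In healthy dermis, DC-SIGN is mainly on autofluorescent macrophages and CD14+CD1c-negative macrophage-like cells, both of which tend to stay put. CD14+ walkouts are mostly a CD1c+ dendritic-like subset with little or no surface DC-SIGN to begin with. Strong binding in the leftover explants argues against a general loss in culture.

I'd test these possibilities in order:

1. Different cells emigrate. The CD1c split may not hold everywhere, so check it in your skin. Stain fresh digest, walkouts and leftover tissue for DC-SIGN, CD14, CD1c and FOLR2 or CD163, leaving a channel for autofluorescence. Add particles to a separate aliquot, since they may compete with the antibody. I'd expect binding in the retained macrophage populations, and little on non-autofluorescent CD14+CD1c+ cells even when fresh.
2. Emigrants specifically downregulate the receptor. Sort DC-SIGN-positive and negative CD14+ cells from fresh tissue and restain for DC-SIGN and CD1c after overnight culture. Stable expression would favour selection, though it wouldn't exclude loss during migration itself.
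3. Handling differs. If walkouts have DC-SIGN but don't bind, give them a mock digestion and wash both preparations into the same calcium-containing buffer. EDTA prevents binding of sugar ligands.

Include untargeted particles and a blocking antibody or mannan, because macrophages also take up particles nonspecifically.

If you simply need DC-SIGN-positive cells, use digests or monocyte-derived dendritic cells made in vitro. If you need delivery to migrating cells, inject particles into the explant before culture and examine the emigrants. If those remain negative, choose a receptor you can detect on them and on fresh CD14+CD1c+ cells, perhaps DEC-205.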